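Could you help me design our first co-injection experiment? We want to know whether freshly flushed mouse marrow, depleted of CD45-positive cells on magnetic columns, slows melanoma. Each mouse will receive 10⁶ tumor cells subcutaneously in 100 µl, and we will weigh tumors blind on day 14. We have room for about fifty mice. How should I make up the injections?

The open choice is how many of the test cells to add. People usually choose plenty, to give an effect its best chance, but that backfires wherever activity falls off at higher doses.

Marrow stroma can behave that way. Matching or exceeding your melanoma count could make active cells look useless: one stromal cell per ten tumor cells can suppress clearly, while equal numbers do little and a twofold excess does nothing detectable. The reason is unknown, and other groups' experience is mixed, so build a check into the design.

Make four groups of twelve, all receiving 10⁶ melanoma cells, with no stroma, 10⁵, 10⁶ or 2 × 10⁶ stromal cells in the same final volume. Name 10⁵ versus none as your primary comparison beforehand. Then confirm whichever dose works best in an independent experiment.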